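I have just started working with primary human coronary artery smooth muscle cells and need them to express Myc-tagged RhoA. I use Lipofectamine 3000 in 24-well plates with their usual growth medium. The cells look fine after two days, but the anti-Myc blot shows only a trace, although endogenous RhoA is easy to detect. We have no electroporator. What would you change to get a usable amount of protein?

I would briefly suppress the cells' reaction to the plasmid. They probably detect it through cGAS–STING, and the resulting TBK1/IKKε signaling holds expression down. Improving delivery alone would leave that brake in place.

Seed 15,000 cells/cm² and keep complete medium throughout. The next day, prepare 100–200 ng DNA per well. For 100 ng, combine one tube holding DNA and 0.2 µL P3000 with another holding 0.75 µL Lipofectamine 3000, each in 50 µL Opti-MEM. Let them stand for 10 minutes.

Add the kinase inhibitor MRT67307 at 2–5 µM right before the complexes. BX795 at that concentration also works in smooth muscle. These cells tolerate complexes overnight, but **the inhibitor must stay until about 24 hours**, so replace it at any earlier feed. Then wash, give a day without drug, and harvest at 48 hours.

The evidence is mostly a small amount of immunoblotting, so test zero to 5 µM at both DNA doses. Keep the lowest combination giving enough RhoA in healthy cells, and match it in your empty-vector control.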